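Rabbit serum taken from the freezer can reproduce its old potency against parasites, while serum from newly immunized rabbits differs twofold despite an identical vaccine. The reason is unknown. Retesting the archive measures the steadiness of the assay, and leaves out variation between cohorts. Any error estimate is similarly blind to a factor that was never allowed to vary.

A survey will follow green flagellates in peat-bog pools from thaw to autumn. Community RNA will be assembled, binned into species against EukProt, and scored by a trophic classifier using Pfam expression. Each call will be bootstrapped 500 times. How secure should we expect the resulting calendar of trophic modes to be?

Expect it to be less secure than the bootstrap suggests. Every resample returns to one database, as every retest returns to one cohort. Reference gaps probably pass for unexpressed genes, and could add a feeding season or remove one. The analogy cannot say which, and there is no equivalent of a concurrent rabbit group to supply the right answer.

Database choice can reverse trophic calls for marine dinoflagellates, which is reason to test the bog species. Build a second calendar from PhyloDB bins with identical search settings, adding transcriptomes for missing local taxa. Compare both calendars with each bin's expression of photosynthesis, digestion and autophagy pathways. A credible shift should appear in both and match those pathways. Mark any shift confined to one calendar as unresolved, whatever its bootstrap support.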